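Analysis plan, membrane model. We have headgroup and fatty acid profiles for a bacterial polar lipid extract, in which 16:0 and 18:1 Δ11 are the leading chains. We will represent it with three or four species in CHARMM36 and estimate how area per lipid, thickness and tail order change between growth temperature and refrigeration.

Keeping only the leading native chains discards variety and can over-order a cold bilayer. We will therefore represent unsaturated chains with non-native 18:1 Δ9, whose more central kink loosens packing. Counting minor chains too, we will match the extract's saturated, unsaturated, cyclopropanated and headgroup fractions, giving one lipid two kinked tails if needed to avoid excess saturation. Because results differ between laboratories, we will compare area, thickness and trans dihedral fraction, including their temperature slopes, against a full-composition simulation, with microsecond replicates at the coldest point.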